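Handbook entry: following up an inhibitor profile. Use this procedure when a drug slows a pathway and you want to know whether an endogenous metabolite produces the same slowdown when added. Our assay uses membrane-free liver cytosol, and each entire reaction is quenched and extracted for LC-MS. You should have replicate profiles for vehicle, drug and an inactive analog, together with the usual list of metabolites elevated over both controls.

1. Work from the list of increases. In intact cultures, decreases also deserve a search of the raw medium data, because export can drain an active metabolite from cells. These reactions have no compartment to leave, so a decrease means that less is present overall.

2. Begin with the strongest reproducible rises. The list already requires a difference from the analog, which screens out shared responses unrelated to the slowdown.

3. Add each exact molecule to fresh cytosol across doses and measure pathway rate, because accumulation alone does not establish activity.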